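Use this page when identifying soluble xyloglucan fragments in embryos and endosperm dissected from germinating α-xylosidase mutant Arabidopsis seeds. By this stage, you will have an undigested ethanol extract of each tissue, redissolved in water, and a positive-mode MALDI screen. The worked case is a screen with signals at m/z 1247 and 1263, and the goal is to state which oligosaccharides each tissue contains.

1. Record 1247 as putative sodiated Hex₅Pent₃, and leave 1263 open. It could be the potassium adduct, the oxidized sodium adduct, or both. These lie only 0.021 Da apart, and oxidized sugars can be major products in germinating seeds of this mutant.

2. Submit each extract for high-resolution negative-mode LC-MS/MS. This is the essential step, because an added oxygen remains in the deprotonated ion while the metal does not.

3. Inspect both 1223.394 and 1239.389. A pair still separated by 15.995 Da indicates oxidation. Check the heavier mass even when the lighter is absent, because the unmodified sugar may be barely detectable.

4. Select 1239 for fragmentation and look for 1103. Extra oxygen on the reducing-end hexose turns its 120 Da cross-ring loss into 136 Da. Mark the assignment tentative if the sample gives too few fragments.

5. Include an unmodified standard that was processed beside the tissues, so that oxidation during preparation can be recognized.

6. Report separate areas for each form in each tissue against a stable reference peak. The evidence for oxidation comes from germinating mutant seeds and does not establish that every tissue behaves alike.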